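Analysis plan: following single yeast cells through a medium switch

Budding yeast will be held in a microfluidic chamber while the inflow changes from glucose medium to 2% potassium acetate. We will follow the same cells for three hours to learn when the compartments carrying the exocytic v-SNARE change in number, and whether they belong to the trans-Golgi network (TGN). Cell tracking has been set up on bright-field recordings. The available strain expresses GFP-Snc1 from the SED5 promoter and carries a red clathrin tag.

A punctum can vanish from a recording while its compartment persists, because the image reports only the tagged protein. In acetate, weakly expressed GFP-Snc1 is diffuse in almost all cells, and clathrin leaves the Golgi as PI4P falls. Tracking those labels would mistake their dispersal for loss of the organelle.

We will therefore load cells expressing Snc2, the paralog that stays bright, with one N-terminal GFP, from the SED5 promoter at its own locus. The TGN label will be Drs2, which spans the membrane, carrying three C-terminal mCherry copies.

Before the switch, and both early and late afterward, we will acquire short bursts of whole-cell stacks ten seconds apart. For each channel we will report the fraction of cells with foci, then foci per tracked cell, and only then overlap. We expect about five TGN puncta to give way to one to three larger ones.

Snc2 overlap with Drs2 is inferred from their shared overlap with Tlg2, so we will test it directly. The evidence covers one strain background, so a neighboring chamber will hold matched GFP-Snc1 cells.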